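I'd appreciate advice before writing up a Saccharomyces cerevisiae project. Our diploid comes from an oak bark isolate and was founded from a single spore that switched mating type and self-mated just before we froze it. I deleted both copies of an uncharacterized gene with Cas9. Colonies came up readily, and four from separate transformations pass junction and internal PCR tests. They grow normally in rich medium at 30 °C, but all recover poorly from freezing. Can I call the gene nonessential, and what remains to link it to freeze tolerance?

Yes, you can call it nonessential in rich medium at 30 °C.

With a wild diploid, I would first ask whether its homologs differ. When they do, independent knockouts can all become homozygous over a large region, sometimes because nothing else survives the deletion. Neither viability nor phenotype can then be interpreted without comparing genomes against the parent and control edits. Your strain, however, arose from one self-mated spore, so its homologs are essentially identical outside the mating-type locus. There is no store of variants to uncover, and you do not need that survey.

Finish the project in the normal way:

1. Return the gene, under its own promoter, to the deletion clones, and prepare matching empty-vector controls.
2. Grow these and the parent to the same phase, freeze them together, and divide colony counts after thawing by counts before freezing.
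3. If the restored gene brings survival back toward the parental level, report that it contributes to freeze tolerance.

Suppressors and aneuploidy can arise in any strain, so follow up if a clone behaves oddly or rescue fails. Nothing you describe points to either.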